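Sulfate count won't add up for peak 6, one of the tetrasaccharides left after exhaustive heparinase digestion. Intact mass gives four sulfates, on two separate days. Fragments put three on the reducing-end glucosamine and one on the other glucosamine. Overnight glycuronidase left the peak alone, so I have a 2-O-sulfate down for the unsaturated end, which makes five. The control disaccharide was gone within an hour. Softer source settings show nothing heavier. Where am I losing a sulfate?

You probably aren't losing one. The intact mass and fragments agree on four, and the fifth rests only on an enzyme failing to cut. A 2-O-sulfate does block glycuronidase, but 3-O-sulfated tetrasaccharides often resist without one. Your control only shows that the enzyme works on a disaccharide in a different tube.

The likeliest explanation is that peak 6 is a poor substrate. The enzyme prefers a 6-O-sulfate on the neighboring glucosamine, and if your mass shows no acetyl, that residue's lone sulfate is probably on the nitrogen. Next is inhibition by something in the fraction, especially salt or acid if it came from SAX. Less likely, the 2-O-sulfate is real and a fragment is misassigned, which would still leave four in total.

Test the position directly with Δ4,5 2-O-sulfatase. Give a desalted aliquot 20 milliunits in 5 mM sodium phosphate, pH 7.0, for 24 hours at room temperature, alongside an untreated aliquot and a 2-O-sulfated standard, ideally a tetrasaccharide. If only the standard changes, you probably have a free 2-OH. An 80 Da loss with a retention shift would mean the fragments need reassigning, even if the product still resists glycuronidase. Cross-check untagged material by diode array. A 2-O-sulfate lowers the maximum near 232 nm by only about 2 nm, so run standards of both types under identical conditions.

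To check inhibition, spike the control disaccharide into an aliquot of peak 6 and digest with glycuronidase for an hour, following both by LC. If the control survives, desalt, check the pH and repeat. If only peak 6 survives, you can try five to ten times the enzyme at about 30 °C, with a fresh addition after a few hours, though it may still resist. Loss of 158 Da, with all four sulfates retained, settles it. Follow that product by MS, because it no longer absorbs at 232 nm.

You can also check your existing spectra now for an ion that has lost the unsaturated residue but kept all four sulfates. The fallback is proton NMR, where the unsaturated residue's H4 lies near 5.8 ppm without the 2-O-sulfate and 6.0 with it.

For now, record four sulfates with the unsaturated end provisionally unsulfated. Three on the reducing-end glucosamine implies a 3-O-sulfate, which also fits this peak surviving the heparinases.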